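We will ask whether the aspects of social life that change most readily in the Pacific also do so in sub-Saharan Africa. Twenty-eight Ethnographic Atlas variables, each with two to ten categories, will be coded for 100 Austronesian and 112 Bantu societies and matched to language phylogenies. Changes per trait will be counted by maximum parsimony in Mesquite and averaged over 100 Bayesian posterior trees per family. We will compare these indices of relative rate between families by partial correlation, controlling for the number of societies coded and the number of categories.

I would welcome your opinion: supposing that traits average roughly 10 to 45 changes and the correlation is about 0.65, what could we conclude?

If this correlation misled me despite both adjustments, I would look first at the counting. Parsimony misses reversals and repeated changes, so fast traits are undercounted most, and averaging over posterior trees cannot reveal that. Ten changes on a tree of about 100 tips should be reasonably well recovered, whereas 45 is probably a considerable underestimate. But to overturn the comparison, undercounting would have to reorder traits extensively and similarly in both families. Mostly it compresses the fast end and shuffles near neighbours, and a more than fourfold spread leaves room to distinguish slow from fast.

I also wonder about category balance. A trait with one overwhelmingly common state cannot score many changes, however many categories it has, so shared Atlas definitions could contribute some agreement. Yet staying in one state across a language family is also what slow change produces. For an artefact to explain 0.65, the counts would have to reflect little beyond how the categories were drawn. I think a partial contribution is likelier, and comparing counts with those from shuffled tips would show how much inheritance they capture.

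So I would conclude that the aspects of social life that change most readily in Austronesian societies also tend to do so in Bantu societies, as the Atlas codes them. The association is substantial, with a rough 95% interval of 0.35 to 0.8, somewhat wider if related variables overlap. It is consistent with shared constraints on cultural change, but does not identify them, establish equal absolute rates, or fix the order of the fastest traits.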